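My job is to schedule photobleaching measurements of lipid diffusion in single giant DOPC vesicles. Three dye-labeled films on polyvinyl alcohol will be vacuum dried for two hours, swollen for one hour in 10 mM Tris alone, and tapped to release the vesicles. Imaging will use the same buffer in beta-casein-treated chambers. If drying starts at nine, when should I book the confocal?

Vesicles bursting on the glass could waste a booking, but the casein prevents that. The timetable also relies on a knock delivering separate objects from a shared surface, which works only if they have grown apart. With about 150 mM NaCl, DOPC swells into crowded, attached domes and taps off in bunches. I would then need a light lipid load and gentle pipetting, or I'd spend the session hunting for singles.

That growth habit goes with saline, however, and my buffer is just 10 mM Tris. Here the vesicles form separate, closed spheres, and gentle tapping is the appropriate way to free them. No method development needs fitting in.

Drying ends at eleven and swelling at about noon. I'll tap the three chambers, transfer with cut tips, and book the confocal from half past twelve.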